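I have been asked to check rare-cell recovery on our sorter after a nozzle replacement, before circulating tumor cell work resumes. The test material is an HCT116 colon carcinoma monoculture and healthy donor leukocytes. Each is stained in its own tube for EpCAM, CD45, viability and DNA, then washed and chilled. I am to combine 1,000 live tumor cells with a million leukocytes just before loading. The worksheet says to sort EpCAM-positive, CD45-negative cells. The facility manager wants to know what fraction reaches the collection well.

The two cell types first meet at the sorter, already stained, washed and cold. That settles whether I can trust the worksheet's gate.

With patient blood, I would worry about rejecting real tumor cells that carry CD45. They can acquire it from leukocyte vesicles within hours, and the same can happen in coculture. There I would separate leukocytes with a lineage cocktail, use CD45 only to subdivide, and verify the lineage-positive, EpCAM-positive events. These HCT116 cells had no leukocyte exposure before staining, so the ordinary gate is right.

My steps will be as follows.

1. I will check the stream and drop delay, then set compensation with single-stained controls.
2. I will place the EpCAM and CD45 thresholds using fluorescence-minus-one controls and the two unmixed suspensions.
3. I will gate live, nucleated singlets, making sure the scatter gate includes the tumor cells, and select EpCAM-positive, CD45-negative events.
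4. I will sort a million unspiked leukocytes through those gates to measure background.
5. I will prepare each mixture just before its run, keep it chilled and sort the entire sample into an imaging well. Three replicates will give me a sense of the spread.
6. I will let the cells settle and count the nucleated, EpCAM-positive ones under the microscope.

Percent recovery is 100 × (cells in the test well − cells in the background well) / 1,000.

I will also record the sorter's own count. If it reports sorting far more cells than I find, I should examine drop delay and stream aim. If few targets appear on the plots at all, I should check the dilution, settling and tubing losses.

My report will describe instrument recovery for this mixture. That answers the manager's question, and the worksheet can stay as written.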